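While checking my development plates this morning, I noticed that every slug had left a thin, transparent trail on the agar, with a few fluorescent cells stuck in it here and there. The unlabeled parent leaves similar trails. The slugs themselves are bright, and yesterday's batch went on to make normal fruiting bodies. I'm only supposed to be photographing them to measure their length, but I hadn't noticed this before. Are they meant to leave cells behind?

Yes, that's completely normal. The trail is the slime sheath, a thin layer of cellulose and protein that the slug makes continuously and moves through, leaving it collapsed on the agar behind. A few cells get shed from the rear along the way, including sentinel cells, which collect toxins and bacteria and are then discarded. Yours glow simply because they carry the label.

Carry on with your photographs, measuring along the midline from the tip to where the solid body ends and leaving out the trail. Brightfield is usually good for finding that boundary. Try to photograph each batch at the same age, since length changes as slugs migrate, and keep the lids on between pictures, because drying and overhead light encourage them to fruit.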